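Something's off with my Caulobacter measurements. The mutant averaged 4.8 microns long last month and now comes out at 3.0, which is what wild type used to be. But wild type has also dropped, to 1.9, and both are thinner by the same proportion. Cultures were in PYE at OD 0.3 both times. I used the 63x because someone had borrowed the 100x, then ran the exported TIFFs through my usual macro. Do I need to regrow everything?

No, this looks like your macro applying the 100x calibration to 63x images. That would shrink every length and width to 63% of its true value, and 4.8 times 0.63 is almost exactly 3.0. Multiplying by 100/63 puts your mutant back at 4.8 microns and wild type at 3.0.

Look in the macro for a hard-coded pixel size or Set Scale line, and check whether a global scale is set in ImageJ. Exported TIFFs often lose their calibration, so get the correct microns per pixel from the original acquisition files, or photograph a stage micrometer with the 63x using the same camera, binning and any extra magnification.

Then rerun the existing images. That's better than just rescaling the spreadsheet, because size filters may have excluded your smallest cells, particularly swarmers. Adjust any cutoffs defined in pixels too, multiplying lengths by 0.63 and areas by 0.40, and inspect a few outlines.

The corrected lengths should be fine to use. If you need to compare subtle width differences with last month's data, reimage with the 100x, since these cells are narrow enough for resolution to matter. Having the macro print its pixel size alongside the results will make the next objective swap easy to spot.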